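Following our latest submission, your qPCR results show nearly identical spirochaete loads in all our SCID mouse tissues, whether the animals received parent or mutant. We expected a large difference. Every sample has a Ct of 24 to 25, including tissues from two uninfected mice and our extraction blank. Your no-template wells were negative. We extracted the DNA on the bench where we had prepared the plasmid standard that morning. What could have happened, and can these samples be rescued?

The likeliest cause is plasmid standard getting into your samples or extraction reagents. The positive extraction blank and clean no-template wells point to the extraction, and a Ct of 24 to 25 everywhere suggests a shared buffer. That background would hide any smaller, real signal.

To confirm it, we can run a vector backbone PCR on the blank and a few samples. If that is negative, suspect old amplicon or spirochaete genomic DNA.

- The best rescue is to assay the existing DNA for a different single-copy chromosomal gene absent from the plasmid, such as recA if the standard carries flaB. The blank and both uninfected mice must come up negative. Use a matching standard curve and normalize to a mouse gene such as nidogen.
- If those controls remain positive, re-extract retained tissue with a new kit in a plasmid-free area, including several blanks. Homogenates made on that bench are also suspect.
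- If no tissue remains and the new target fails, the experiment needs repeating.

Please don't subtract the blank or re-purify the DNA, as neither will reliably remove the problem. The current results say nothing about whether the mutant is attenuated.

Before extracting again, discard opened reagents, clean surfaces with fresh 10% bleach followed by water, and switch to dedicated pipettes with filter tips. Prepare standards elsewhere, and handle them last.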